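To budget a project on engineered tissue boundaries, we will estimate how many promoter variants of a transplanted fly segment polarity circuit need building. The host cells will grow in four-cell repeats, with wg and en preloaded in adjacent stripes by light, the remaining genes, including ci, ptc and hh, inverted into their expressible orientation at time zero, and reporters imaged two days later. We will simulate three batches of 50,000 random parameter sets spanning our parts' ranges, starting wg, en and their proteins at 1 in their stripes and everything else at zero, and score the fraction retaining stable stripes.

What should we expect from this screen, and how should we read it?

Your starting state looks like the weak point at first, because an embryo does not wait with ci, ptc and hh empty while wg and en stand fully formed. But your light preloading and inversion create very nearly that state, so the zeros are justified, provided inversion is quick compared with the decay of the preloaded proteins. Sampling is no worry either. I would tentatively expect a success rate of around a percent or less, and even one in a thousand gives about fifty hits per batch. Agreement between batches will show only that you sampled enough.

I am less comfortable with the clock. The fly circuit holds its pattern over hours, using products that turn over quickly, so persisting stripes are good evidence of working feedback. Your host's proteins and reporters may last a day or more. A failing circuit could then still look striped at imaging, while one that would eventually settle might not have done so. Your parts' ranges should capture this if they include real lifetimes, and stability remains the right score for a lasting boundary, but the imaged fraction could differ from it.

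The larger risk is that the usual model keeps its cells on a fixed grid, which is tolerable over a short embryonic interval. Your cells will grow for two days, and Wg and Hh sustain each other only across nearby cells. One or two divisions could dilute the preload and push daughters away from the neighbours that maintain them. I cannot tell how much your patterning restrains this, and in a confined, arrested sheet the concern disappears.

Run the screen with the starting state as written. If the host divides during those two days, rerun the hits with division and dilution, and budget from the survivors. A success fraction p implies roughly 3/p builds for a 95% chance of one working circuit, which is optimistic if all your variants share an unfavourable property that promoters cannot tune.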